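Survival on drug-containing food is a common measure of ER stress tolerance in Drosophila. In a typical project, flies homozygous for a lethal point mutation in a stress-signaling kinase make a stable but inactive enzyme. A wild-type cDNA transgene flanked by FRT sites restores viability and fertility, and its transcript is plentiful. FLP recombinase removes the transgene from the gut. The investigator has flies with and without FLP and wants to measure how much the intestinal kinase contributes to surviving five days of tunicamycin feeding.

The reference group should be FLP-negative transgene carriers that retain one native wild-type allele. Rescued homozygotes may be partial mutants, because reaching adulthood can take far less kinase activity than surviving a drug. Plentiful transcript may yield little active enzyme, which must also compete with the inactive form. If both homozygous groups succumb, an essential pathway can look unimportant.

1. Produce heterozygous and homozygous carriers, each with and without FLP.
2. Measure total gut kinase protein as a fold change, R, over flies lacking the transgene. Estimate the wild-type share as (R − 1)/R. An R of 1.25 would mean 20%, against a heterozygote's nominal 50%.
3. Pilot all four genotypes for the full five days, since partial rescue may merely postpone death. Follow substrate phosphorylation, gut cell death, and survival.
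4. Sample before the weakest group declines, or pilot a lower dose.

Accept rescued homozygotes as controls only if they match heterozygotes on all three readouts. Some transgenes may rescue completely. The precaution rests on limited mouse evidence, and the formula assumes unchanged mutant protein, so the pilot decides.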